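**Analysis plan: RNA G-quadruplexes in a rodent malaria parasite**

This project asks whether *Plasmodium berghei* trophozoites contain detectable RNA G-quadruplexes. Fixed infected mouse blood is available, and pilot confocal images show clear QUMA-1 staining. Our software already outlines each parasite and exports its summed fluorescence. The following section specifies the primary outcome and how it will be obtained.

The primary outcome will be RNase-sensitive, DNase-resistant fluorescence, reported as candidate RNA quadruplex signal. Summed intensity is unsuitable because QUMA-1, despite preferring RNA in human cells, appears to give substantial nuclear, DNA-dependent staining in fixed *P. falciparum*. That evidence is limited, and its extension to *P. berghei* is uncertain. However, both are small cells with A/T-rich genomes, so we will check directly.

Matched permeabilised slides will receive DNase (approximately 0.12 U/µl), RNases A and T1, both treatments, or buffer for 60 minutes at 37°C. Staining will use 1 µM QUMA-1, with DAPI marking nuclei and verifying DNA digestion. An unstained slide will define background.

Analysis will be restricted to trophozoites of similar maturity to limit variation in DNA content. Nuclear and cytoplasmic values will be recorded separately where resolvable. Each enzyme's effect will be approximated as (buffer − digested)/(buffer − unstained).

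Fluorescence persisting after both treatments will be flagged as possible nonspecific binding or incomplete digestion. If the controls fail, we will make no claim about RNA quadruplex abundance.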